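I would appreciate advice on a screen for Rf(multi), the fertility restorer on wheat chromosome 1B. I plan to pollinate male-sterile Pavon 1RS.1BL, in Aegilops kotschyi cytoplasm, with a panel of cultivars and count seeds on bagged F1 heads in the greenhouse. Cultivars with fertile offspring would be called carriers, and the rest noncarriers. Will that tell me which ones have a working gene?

It can miss carriers. Some give almost seedless F1s, whose genetic background perhaps suppresses restoration, although their backcross offspring set the usual two or so seeds per spikelet with the same single 1B.

Pollinate each sterile F1 with the Pavon 1RS.1BL maintainer. Keep offspring with one intact 1B and one 1RS.1BL, and bag them alongside sterile, one-copy restorer and normal-cytoplasm controls. Recovery guarantees neither a full-strength allele nor success with another female, so test any intended hybrid separately. Add this generation to your schedule before naming any noncarriers.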